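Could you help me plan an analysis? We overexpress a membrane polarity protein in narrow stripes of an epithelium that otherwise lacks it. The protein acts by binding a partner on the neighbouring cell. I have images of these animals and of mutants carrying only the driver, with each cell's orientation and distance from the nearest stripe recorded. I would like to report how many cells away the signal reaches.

Most people would compare those two groups and report the farthest altered cell. That can overestimate the range, because distant cells can shift even when signalling is impossible.

Drive the same transgene in animals lacking the binding partner. Give them their own driver-only baseline, since the two mutants may already differ. At each distance, calculate (experiment − its baseline) − (partnerless control − its baseline), with a confidence interval across animals. Report the farthest distance where the shift exceeds the control's in the expected direction, provided intervening cells also respond. This assumes similar nonspecific effects in both mutants.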